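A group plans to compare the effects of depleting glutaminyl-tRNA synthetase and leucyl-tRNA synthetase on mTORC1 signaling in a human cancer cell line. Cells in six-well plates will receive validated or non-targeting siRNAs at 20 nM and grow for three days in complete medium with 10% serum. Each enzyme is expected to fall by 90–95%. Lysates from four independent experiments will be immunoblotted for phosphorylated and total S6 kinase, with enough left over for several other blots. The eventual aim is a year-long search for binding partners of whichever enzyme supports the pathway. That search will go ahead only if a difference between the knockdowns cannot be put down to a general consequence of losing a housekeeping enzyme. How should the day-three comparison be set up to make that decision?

The obvious design compares phosphorylated to total S6 kinase and treats each knockdown as the other's housekeeping control. That assumes equal depletion causes equal loss of function, and that general damage can only lower the signal.

Poor silencing is unlikely with validated reagents, and four experiments should expose random variation. Complete medium makes starvation unlikely if it is refreshed and the cultures remain subconfluent.

Equal functional loss is not assured, however. Synthetases can have different spare capacity, so the remaining 5–10% might sustain charging of one tRNA family but not the other. Uncharged tRNA activates GCN2, and the resulting ATF4 response can inhibit mTORC1 through Sestrin2 and REDD1. Conversely, slowed translation can spare amino acids and raise S6 kinase phosphorylation. Either could produce a reproducible difference without a dedicated signaling role.

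Total S6 kinase and cell counts would not distinguish these explanations. Nor would wild-type rescue, which restores charging and any signaling function together. Spare lysate can reveal the stress response, but stress markers alone could miss slowed translation, so that measurement must be built in before harvest.

The group should therefore run both knockdowns and the non-targeting control side by side, refresh the medium equally a few hours before harvest, and give every well a ten-minute, low-dose puromycin pulse. The same lysates should be blotted for phospho-Thr389 and total S6 kinase, both synthetases, incorporated puromycin, phospho-GCN2, phosphorylated and total eIF2α, and ATF4. Each experiment should include control cells given a halofuginone dose range, which inhibits prolyl-tRNA charging and shows how S6 kinase responds to generic charging stress.

The search should proceed only if one knockdown consistently lowers S6 kinase phosphorylation with little stress or translation loss, or clearly beyond the other knockdown and halofuginone at comparable stress. If the decrease simply tracks those measures, the criterion has not been met.

Leucyl-tRNA synthetase is the likelier candidate given its connection to the Rag GTPases, but confidence in a clean separation in complete medium is low. The one precaution is to extend halofuginone exposure over the final day or two, since a brief treatment may poorly mimic gradual depletion.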